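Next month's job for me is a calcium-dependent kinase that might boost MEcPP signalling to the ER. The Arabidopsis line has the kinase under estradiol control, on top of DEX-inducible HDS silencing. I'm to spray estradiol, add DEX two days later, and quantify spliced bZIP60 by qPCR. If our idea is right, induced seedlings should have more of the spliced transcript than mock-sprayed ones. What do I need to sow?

I need the parent as well. Estradiol itself lowers spliced bZIP60 in these stressed seedlings, so a real boost from the kinase could look like no change.

Both lines will get estradiol or matched DMSO, followed by DEX. Using Ct(reference) − Ct(marker), I'll find each line's mean estradiol response and subtract the parent's from the kinase line's, taking estradiol's own effect as equal in both. I'll conclude that the construct boosts the marker if that difference, the genotype × estradiol interaction, has a confidence interval above zero.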